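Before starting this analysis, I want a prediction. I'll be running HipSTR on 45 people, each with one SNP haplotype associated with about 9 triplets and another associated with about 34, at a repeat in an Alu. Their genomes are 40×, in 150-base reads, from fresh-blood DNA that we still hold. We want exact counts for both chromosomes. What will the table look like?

Repeat drift in cultured cells would normally come up, but this DNA is straight from blood. More relevant is the unequal contest between a small target and a large one. Where only complete crossings count, the small one collects most of the votes, and the other can be dismissed as noise. My reads must cross either 27 or 102 bases and still anchor in Alu sequence.

So I expect many tidy 9/9 calls, probably through that imbalance, which I could mistake for recombinants. At a repeat like this, most longer-allele carriers can receive calls that long-read amplicons don't support.

To get a usable table, I'll keep the short-read SNP haplotypes and sequence long-range amplicons from all 45, however clean their calls look. About 3,000 spanning nanopore reads apiece should support both consensus sequences. Those can still be systematically miscounted, so I'll basecall everyone with one model and have several samples sized by capillary electrophoresis before treating the numbers as exact.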